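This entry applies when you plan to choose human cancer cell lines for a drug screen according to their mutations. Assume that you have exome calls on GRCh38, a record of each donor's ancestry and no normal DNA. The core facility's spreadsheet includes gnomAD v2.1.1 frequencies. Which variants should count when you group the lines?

An allele can be absent from a database and still be common in people. In tumor-only GRCh38 exomes, older gnomAD annotations can miss very common alleles, leaving them to resemble shared cancer mutations. Treat unpaired cell lines as open to the same risk.

1. Normalize the calls and annotate with gnomAD v4.0 or later, which is native to GRCh38. Leave missing values as missing, since zero would imply rarity.
2. Filter at above 5% in the donor's ancestry in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel. One source may cover another's gaps.
3. Protect known somatic hotspots and keep removals under a tag, because filtering does not prove inheritance.
4. Compare with the facility's annotation to see whether the release matters for your lines. Review new removals as possible artifacts if they are flagged, sparsely genotyped or common only in exomes.
5. Check widely shared survivors in a second local panel, since common alleles may remain.

Group the lines using the survivors, and describe these as candidate somatic mutations.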